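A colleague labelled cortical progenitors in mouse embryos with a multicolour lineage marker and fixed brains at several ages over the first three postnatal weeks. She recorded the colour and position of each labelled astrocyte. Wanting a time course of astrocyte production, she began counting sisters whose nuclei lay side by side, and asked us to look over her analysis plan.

The usual approach treats each close pair as a recent division, which greatly overestimates late proliferation. The number of these doublets depends on how fast sisters part as well as how fast they are born, and both slow as the cortex matures. She should expect about a fifth of labelled astrocytes to be in doublets from postnatal day 4 to day 21, when division has almost ended.

Her production curve should therefore come from Ki67 staining or EdU incorporation, expressed per animal as the percentage of labelled astrocytes that are positive. She can still calculate 100 × cells in doublets / labelled astrocytes scored, counting sisters less than one nuclear diameter apart in three dimensions, about 6 µm. That number describes spatial arrangement.

The expected fraction rests on limited evidence and varies with the cutoff, and stalling is inferred from fixed tissue. To check separation herself, she can give EdU 24 or 48 hours before fixation at days 4 and 7, then compare the distances between positive sisters.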